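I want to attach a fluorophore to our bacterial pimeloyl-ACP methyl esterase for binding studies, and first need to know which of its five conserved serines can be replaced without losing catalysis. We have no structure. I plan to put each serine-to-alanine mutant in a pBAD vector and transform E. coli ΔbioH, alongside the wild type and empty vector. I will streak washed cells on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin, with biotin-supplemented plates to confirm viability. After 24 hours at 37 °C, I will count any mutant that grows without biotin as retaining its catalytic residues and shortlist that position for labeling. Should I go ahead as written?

My first thought is whether anything besides the esterase could permit growth. Washing, vitamin-free Casamino acids and avidin deal with stray biotin, and the empty vector would expose carryover or rescue by host enzymes. Glycerol avoids glucose repression of pBAD, while the wild type confirms that complementation works. So growth should depend on the introduced protein.

But how much activity does growth require? E. coli needs very little biotin, on the order of hundreds to thousands of molecules per cell, and 0.02% arabinose with a multicopy plasmid could supply thousands of enzyme molecules. Roughly one turnover per enzyme per generation might suffice. A severely damaged mutant could therefore look like wild type on a 24-hour streak, with every control behaving properly.

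Would losing the nucleophile at least be unmistakable? This is probably a serine hydrolase, so one of the five conserved serines is likely to fill that role. Replacing it should cut activity by orders of magnitude, but the remaining binding site and oxyanion hole may still support slow hydrolysis by water. I cannot assume even that mutant would fail to grow, and mutants in supporting serines could pass more easily still.

Could I just reduce induction? That would make the test more demanding, but growth would still mix protein abundance with catalytic ability. A sequence motif could suggest the nucleophile, but would not clear the other four positions. With only five mutants, and purified protein needed for labeling anyway, direct measurement seems affordable.

I would not shortlist on growth as written. I would purify all five mutants and the wild type from the ΔbioH host, compare initial rates of pimeloyl-ACP methyl ester hydrolysis at matched enzyme concentrations and subsaturating substrate, and shortlist positions with near-wild-type activity. I expect at least one mutant to be severely impaired. Whether it would pass your plate test is uncertain, but I am confident that growth alone cannot establish intact catalytic residues.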